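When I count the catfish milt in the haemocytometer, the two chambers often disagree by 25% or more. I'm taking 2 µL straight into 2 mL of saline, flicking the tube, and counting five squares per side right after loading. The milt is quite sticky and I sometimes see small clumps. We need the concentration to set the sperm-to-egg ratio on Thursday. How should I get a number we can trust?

The likeliest problem is uneven sampling of sticky milt. A 2 µL aliquot is hard to pipette accurately, and flicking won't disperse clumps. Counting too few cells, before they settle, adds to the scatter. I'd do this:

1. Mix the milt gently but thoroughly. If it comes from macerated testes, strain it through 70 to 100 µm mesh first, and use that same suspension for fertilising.
2. Dilute in two steps. Put 50 µL into 950 µL of saline with a wide-bore or positive-displacement tip, wiping the outside and rinsing the tip in the diluent. Mix until uniform, then put 100 µL of that into 4.9 mL, giving 1:1000.
3. Vortex the counting dilutions briefly, and load about 10 µL per side immediately, remixing between sides. Check that the coverslip is seated and nothing overflows.
4. Leave the chamber in a humid box for 5 to 10 minutes so the cells settle. If any swim, add about 1% formalin to the counting saline.
5. Count at least 200 heads per side, and preferably 400, using all 25 squares if needed. With only 50 per side, a 25% gap arises by chance about one time in five.
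6. Accept the pair if the difference is less than twice the square root of their sum, which is about 40 for 200 per side. Otherwise, remix and reload.
7. Repeat with a second independent dilution, and average the two if they agree within about 15%.

On an improved Neubauer, sperm per mL equals the mean count per side × (25 ÷ squares counted) × 10,000 × the dilution factor.

Try it before Thursday. Disagreement between sides points to mixing or loading, while disagreement between dilutions points to pipetting the milt. If clumps persist, dilute the whole batch in calcium-free Hanks', strain it, and count and dose from that stock. On the day, count the actual batch and check its motility, adjusting the volume if your ratio is based on motile sperm.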